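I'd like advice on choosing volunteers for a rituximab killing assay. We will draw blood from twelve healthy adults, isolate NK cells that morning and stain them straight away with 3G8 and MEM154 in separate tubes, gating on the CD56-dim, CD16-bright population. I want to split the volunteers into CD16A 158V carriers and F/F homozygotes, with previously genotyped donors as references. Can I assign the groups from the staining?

Yes, you can. Weak MEM154 staining misleads on plasmid-transfected NK-92 cells, where even the V variant gives little signal. Your cells are fresh, CD16-bright blood NK cells, on which this antibody clearly distinguishes donor genotypes. Titrate both antibodies, include isotype controls, and run your reference donors with the same settings as the volunteers. Confirm strong 3G8 staining in each sample. Then put volunteers with clear MEM154 staining in the V-carrier group, and assign those who stain weakly, like your F/F reference, to the F/F group.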